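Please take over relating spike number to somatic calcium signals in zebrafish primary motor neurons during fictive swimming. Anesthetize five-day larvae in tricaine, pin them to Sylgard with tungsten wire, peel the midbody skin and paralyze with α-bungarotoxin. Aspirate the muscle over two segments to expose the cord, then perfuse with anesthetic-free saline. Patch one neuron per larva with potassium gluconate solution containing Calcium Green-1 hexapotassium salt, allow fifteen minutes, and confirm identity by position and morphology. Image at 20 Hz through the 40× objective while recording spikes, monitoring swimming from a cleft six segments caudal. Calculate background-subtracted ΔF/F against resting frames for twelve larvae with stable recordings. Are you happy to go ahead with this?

Several materials in this preparation could affect the neuron beyond their intended purpose. Tricaine blocks sodium channels and would suppress both spikes and swimming if it lingered. However, it washes out readily, and perfusion continues through patching and fifteen minutes of loading. The caudal recording will show directly whether swimming has recovered. α-Bungarotoxin can block some neuronal nicotinic receptors as well as those on muscle, but the swimming rhythm depends mainly on glutamate and glycine. Because spikes are counted directly, a modest change in drive should not distort the comparison.

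The indicator is also a calcium buffer, so it will reduce and prolong free calcium transients, and its high affinity may flatten the response during strong bursts. That would matter for estimating native calcium concentrations, but here any curvature is part of the relationship between spikes and fluorescence being measured. The salt cannot cross membranes, so dye spilled during the approach should wash away without loading intact neighbors. Its potassium is negligible beside the potassium gluconate, and the fixed wait should allow a small soma to approach steady loading. Gluconate binds calcium weakly, but does so similarly in every cell.

Aspirating muscle could injure the cord or motor axons, although serious damage should appear as unstable recordings or abnormal morphology. The swimming monitor lies well outside the dissection, and paralysis and pinning limit movement artifacts. Blue excitation light may itself provoke swimming, but those spikes are recorded too. Finally, 20 Hz imaging cannot resolve individual swim cycles, yet the signal should decay over roughly hundreds of milliseconds or longer, which is slow enough to relate its amplitude to spike count.

None of these risks seems likely to undermine the measurement. With fairly high confidence, the experiment should go ahead as planned.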